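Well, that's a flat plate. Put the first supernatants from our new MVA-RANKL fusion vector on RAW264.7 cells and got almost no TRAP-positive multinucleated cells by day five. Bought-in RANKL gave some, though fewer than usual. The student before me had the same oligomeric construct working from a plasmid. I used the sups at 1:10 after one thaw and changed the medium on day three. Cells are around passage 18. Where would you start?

I'd start with the RAW264.7 cells, because your bought-in RANKL underperformed too. They often lose the ability to fuse with passage or after overgrowth, and passage 18 is late enough to suspect. Thaw the earliest vial you have, keep it below about 80% confluence, and use a serum lot that has worked before. Weak cells and a marginal dose together could easily explain a flat plate.

Dose is my next suspect, since the plasmid result validates the design but says little about yield from MVA. Measure RANKL by ELISA, or blot supernatant and producer lysate against a known amount. At 1:10, you need roughly 300 to 500 ng/ml in the stock to match a usual dose, although an oligomer may need less. If it's stuck in the lysate and the scaffold is collagenous, add 50 µg/ml ascorbate during production. If it's absent from both, check the insert and stock purity. Should a collagenous scaffold such as SP-D still yield little, build a collagen-free version with a flexible linker and compare the two viruses' supernatants. Collagen-containing SP-D fusions can express well from a plasmid but poorly from the vaccinia genome, though that's untested in MVA.

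The third possibility is inhibition by the supernatant itself. Unlike the plasmid material, it contains MVA, which can kill macrophages or induce interferon beta, a strong brake on osteoclast formation. A 0.45 µm filter won't reliably remove virus, so use a low-binding 0.1 µm filter and check RANKL recovery.

One plate should separate these. Give old and fresh cells 50 ng/ml of a fresh aliquot of commercial RANKL, with untreated controls. On the fresh cells, also test your supernatant at 1:3, 1:10, 1:30 and 1:100, and commercial RANKL plus empty-vector supernatant at 1:10. If the empty-vector material suppresses the control, you have inhibition, whereas improvement with more of your supernatant points to dose.

Seed about 2,000 to 5,000 cells per well of a 96-well plate in alpha-MEM with 10% serum, and replace the RANKL with every feed, ideally every two days. If your day-three change was plain medium, that alone could have stalled fusion. One thaw is unlikely to matter. Should inhibition survive filtration, purify the fusion or use plasmid supernatant meanwhile.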